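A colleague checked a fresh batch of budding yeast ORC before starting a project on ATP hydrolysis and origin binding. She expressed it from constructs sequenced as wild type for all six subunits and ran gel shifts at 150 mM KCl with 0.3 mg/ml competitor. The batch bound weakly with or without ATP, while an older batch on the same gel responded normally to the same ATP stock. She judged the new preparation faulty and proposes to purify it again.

Repeat the purification as she proposes. Weak binding that ignores ATP would be expected in this buffer from a sound preparation of Orc4-R267A, despite that mutant's normal footprints in milder conditions. In that case, repurifying would not help, and she would need wild-type ORC with ATPγS to suppress hydrolysis while preserving binding. Her constructs are all wild type, however, so that explanation does not apply. The older batch shows that the ATP and assay work. She should check the replacement for intact subunits and confirm its ATP response beside the older batch.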